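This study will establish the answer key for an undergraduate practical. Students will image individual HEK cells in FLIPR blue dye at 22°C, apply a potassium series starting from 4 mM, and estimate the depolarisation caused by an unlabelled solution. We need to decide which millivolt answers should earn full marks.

The key will use a Nernst calibration, since Goldman-Hodgkin-Katz with literature permeabilities, which presumably undervalue K⁺, shrinks answers by a third to a half in some HEK cultures. For each batch, we will regress ln(F/F0), the log of background-corrected fluorescence over baseline, on ln(K/4) at 20, 40 and 120 mM, with an intercept. The slope, |z|, gives ΔV = 25.4 ln(F/F0)/|z| mV. Not every batch need be K⁺-dominated: slopes well under 0.6 risk twofold or greater overestimates, and slopes reaching 1 risk underestimates. Straight fits near 0.6–0.7 will set the marks, and other batches will be patched first.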